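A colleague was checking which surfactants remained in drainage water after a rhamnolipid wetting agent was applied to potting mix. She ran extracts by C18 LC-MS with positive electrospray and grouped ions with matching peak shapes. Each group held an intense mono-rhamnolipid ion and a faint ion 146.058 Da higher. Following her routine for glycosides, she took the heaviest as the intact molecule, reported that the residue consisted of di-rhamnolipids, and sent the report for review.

The assignment may be backwards. Electrospray can apparently add rhamnose as well as remove it, so a faint heavy ion exactly tracking a strong mono-rhamnolipid is a suspected artifact, even with the right formula. She should provisionally report mono-rhamnolipids and search the heavy traces for separate, earlier peaks, where real di-rhamnolipids normally elute. Intensity is not proof, and evidence for addition remains slim. Before signing off, she should compare retention with standards of both classes and see whether pure mono-rhamnolipid at a similar concentration gives the heavier ion on her instrument.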